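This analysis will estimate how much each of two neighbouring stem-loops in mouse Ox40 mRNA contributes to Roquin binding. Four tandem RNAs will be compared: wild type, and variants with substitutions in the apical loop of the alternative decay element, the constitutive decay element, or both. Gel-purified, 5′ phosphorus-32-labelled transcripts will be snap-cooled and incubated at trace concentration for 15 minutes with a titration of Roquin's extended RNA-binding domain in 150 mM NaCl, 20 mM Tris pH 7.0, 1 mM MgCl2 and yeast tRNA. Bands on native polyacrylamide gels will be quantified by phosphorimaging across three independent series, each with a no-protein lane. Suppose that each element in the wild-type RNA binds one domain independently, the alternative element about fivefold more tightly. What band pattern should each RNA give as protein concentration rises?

Let's call the alternative element's dissociation constant K and the constitutive element's 5K. With trace RNA, the probe barely depletes protein. At available protein concentration P, the free, singly bound and doubly bound RNAs have weights of 1, 1.2P/K and P²/(5K²). The singly bound species peaks near 2.2K, where we get roughly 21%, 57% and 21%. Assuming a rough association rate of a million per molar per second, binding at 100 nM settles within a minute, so 15 minutes is ample.

Could the substitutions wreck the stems? They would have to make a competing fold comparably stable. We leave the pairing bases intact, and snap-cooling favours local hairpins, so that is unlikely, and a folding prediction is a proportionate check.

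The extended domain also has a surface that binds duplex RNA, so could it still shift the loop mutants? Possibly at high concentrations, but unlabelled tRNA offers far more duplex than our trace probe and should suppress much of that binding.

We therefore expect wild type to give a first shifted band that rises and then yields to a slower, doubly bound band. About five sixths of the first complex has protein on the alternative element. The constitutive-element mutant should give one shift with a midpoint near K, and the alternative-element mutant one shift near 5K. The double mutant should stay free across the specific binding range, perhaps with weak shifting or smearing at the top. Titrating from roughly 0.1K to 50K should capture both transitions.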